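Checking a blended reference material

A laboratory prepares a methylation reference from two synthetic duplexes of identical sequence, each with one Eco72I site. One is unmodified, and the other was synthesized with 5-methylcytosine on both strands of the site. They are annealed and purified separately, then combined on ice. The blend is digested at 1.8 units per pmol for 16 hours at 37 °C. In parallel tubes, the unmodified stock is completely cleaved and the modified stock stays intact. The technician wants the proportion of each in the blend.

Band fractions can mislead when some molecules are methylated on just one strand, because Eco72I cuts very roughly half of those under these conditions, whichever strand carries the mark. Here, each duplex was formed before blending, and the mixture was never melted before digestion, so such molecules are absent. The ordinary reading is correct. Divide the product signal by the total lane signal to obtain the unmethylated fraction, and take the remainder as fully methylated. A half-cut blend would contain equal amounts of each. The two existing controls are sufficient.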